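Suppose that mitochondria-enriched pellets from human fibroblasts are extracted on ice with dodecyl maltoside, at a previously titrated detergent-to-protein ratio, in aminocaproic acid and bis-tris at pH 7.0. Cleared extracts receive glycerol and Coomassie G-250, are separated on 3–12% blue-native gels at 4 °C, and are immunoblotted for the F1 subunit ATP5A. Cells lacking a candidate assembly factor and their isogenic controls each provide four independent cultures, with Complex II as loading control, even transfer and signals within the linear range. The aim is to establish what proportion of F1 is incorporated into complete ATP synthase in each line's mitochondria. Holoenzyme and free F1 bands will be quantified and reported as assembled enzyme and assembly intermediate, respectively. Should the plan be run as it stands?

The quantification is well protected. Independent cultures and isogenic controls support the comparison, transfer and linearity are covered, and a within-lane ratio is insensitive to loading. ATP5A could be somewhat more accessible in free F1, but a shared bias of that kind would not create a difference between lines.

The harder issue is whether the bands existed in those proportions inside mitochondria. Dodecyl maltoside strips stabilising lipids, and Coomassie adds negative charge that, together with detergent, can separate weakly attached parts of a complex. Cold, neutral conditions and a titrated ratio make this a modest concern for normal ATP synthase.

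That reassurance does not extend automatically to the knockout. Without an assembly factor, cells may build an enzyme that contains F1 but holds it loosely. It could be intact in the membrane and shed F1 during extraction or electrophoresis, while control enzyme survives identical handling. Released F1 would carry ATP5A and migrate like a true intermediate. Complex II would not reveal this, and all four cultures would reproduce it. Failed incorporation and increased fragility could therefore give the same blot, although they imply different answers to the question posed.

These possibilities can be tested, since a pre-existing pool should persist under gentler handling, whereas breakdown should vary with detergent and dye exposure.

The plan should be amended before it is run. Split preparations from both lines and compare a short dodecyl maltoside series on blue-native gels with digitonin extraction on dye-free clear-native gels, counting oligomers as assembled enzyme. Check the residual pellets for ATP5A so that incomplete extraction does not distort the ratios. A free fraction that holds steady can reasonably be reported as unincorporated F1, while any portion that disappears under gentler conditions should be attributed to instability and not called an assembly intermediate.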